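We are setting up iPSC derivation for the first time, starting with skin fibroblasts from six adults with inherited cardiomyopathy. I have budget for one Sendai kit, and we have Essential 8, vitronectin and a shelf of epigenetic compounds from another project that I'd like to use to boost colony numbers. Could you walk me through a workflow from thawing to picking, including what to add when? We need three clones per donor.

I'd use the standard Sendai protocol and leave the epigenetic compounds on the shelf. Healthy fibroblasts usually give far more than three clones, and some of those compounds can damage DNA or work against the vector. The G9a/DNMT1 inhibitor CM272 boosts lentiviral and episomal reprogramming, yet added after Sendai it can leave you with no colonies, probably because it switches on interferon genes that stop the viral RNA replicating. With only one kit, I'd avoid other G9a or DNMT inhibitors as a precaution.

Thaw cells, ideally below passage 6, into DMEM with 10% FBS. Test for mycoplasma, freeze backups and keep a pellet per donor. Two days before transduction, seed 12-well plates to reach 30 to 60% confluence, with a spare well for counting. Around 50,000 to 100,000 cells per donor should let one kit cover all six, but check your lot's titres. Do all donors together, since refreezing costs titre.

On day 0, add virus under BSL-2 conditions, at MOIs of 5:5:3 (KOS, c-Myc, Klf4) for CytoTune 2.0. Replace the medium after 24 hours, then every other day. Some early death is normal. On day 7, replate onto six-well plates coated with vitronectin at 0.5 µg/cm², trying 20,000 and 50,000 cells per well in fibroblast medium. Freeze the leftovers as your backup. Switch to Essential 8 on day 8 and feed daily.

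Colonies should emerge around days 12 to 18 and be ready between days 21 and 28. Pick six to eight flat, sharp-edged, well-separated colonies per donor into individual wells, with 10 µM Y-27632 overnight, then passage with 0.5 mM EDTA. The extras cover clones that differentiate, retain virus or prove abnormal.

If a donor gives too few, replate the frozen day 7 cells and try 0.25 mM sodium butyrate from day 8 until colonies appear, beside an untreated well. Culture in 5% oxygen also helps if you have it.

Around passage 10, check Sendai clearance by RT-qPCR, then confirm karyotype, pluripotency markers, identity and each donor's variant before banking.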